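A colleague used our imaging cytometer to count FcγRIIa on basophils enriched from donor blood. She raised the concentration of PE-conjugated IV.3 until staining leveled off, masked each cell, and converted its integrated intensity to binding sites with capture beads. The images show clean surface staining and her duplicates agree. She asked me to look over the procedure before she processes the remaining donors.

Even clean images cannot distinguish FcγRIIa from FcγRIIb, which saturating IV.3 also binds and which dominates on basophils. Diluting the antibody would undercount FcγRIIa. In every measurement tube, she should give cold cells unlabeled aglycosylated 2B6 (N297Q) at 10 µg/mL for about 15 minutes to cover FcγRIIb, then add IV.3 without washing. A validated Fc block is fine alongside it but cannot replace it. Laboratories differ on this cross-reactivity, so she should confirm in unenriched blood that 2B6 brings B cells near background and leaves monocytes essentially unchanged.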